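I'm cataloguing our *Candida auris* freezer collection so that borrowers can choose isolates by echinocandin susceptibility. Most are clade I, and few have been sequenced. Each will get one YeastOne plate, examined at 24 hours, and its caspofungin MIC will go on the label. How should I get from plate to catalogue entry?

Your labels will describe growth, whereas the plate's color describes metabolism. Those can part company whenever a treatment restrains cells without shutting them down, and the cells then look unaffected.

Caspofungin does this to some wild-type *C. auris*, leaving the whole row pink just as a mutant would. Going by color, you would lend out susceptible isolates as resistant ones.

Enter the first purple or blue caspofungin well when there is one. For an entirely pink row, use a magnifying mirror and enter the lowest concentration with roughly half the growth of the drug-free control, noting the method. Reserve "off-scale" for rows without that reduction, and validate your reading on sequenced isolates. List micafungin and anidulafungin too, both read by color. If either is above 0.25 mg/L, label the isolate "suspected *FKS1* mutant" until it is sequenced.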